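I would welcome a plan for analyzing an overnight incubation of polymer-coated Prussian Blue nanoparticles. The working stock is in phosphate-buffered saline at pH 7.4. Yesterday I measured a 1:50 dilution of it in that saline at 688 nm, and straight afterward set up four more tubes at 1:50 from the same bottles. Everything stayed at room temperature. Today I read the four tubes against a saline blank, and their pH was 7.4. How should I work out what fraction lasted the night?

Use yesterday's stock measurement as 100%, in the ordinary way.

The thing to check with Prussian Blue is whether the reference and the samples were at different pH values. Particles taken from mildly acidic water to pH 7.4 lose around 20% of their peak absorbance almost instantly as the band moves to shorter wavelengths. That change is reversible, and a reference read in water wrongly counts it as breakdown. Such experiments need a starting value taken in the buffer right after mixing.

Your stock was already in the assay saline at pH 7.4, and you measured it in that saline as the incubation began. Any step on dilution should therefore be negligible, and you need neither a correction nor a repeat.

For each tube, divide today's blank-corrected absorbance at 688 nm by yesterday's blank-corrected value, then multiply by 100. The dilution factors cancel. Report the mean and spread of the four tubes. The result uses absorbance as a stand-in for intact particles and covers only this incubation, so it says nothing about earlier losses in the stock bottle.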